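When I assume that a technique covers every cell, I stop looking for the ones it skips, and can underrate the whole population.

I've been reading about human neural progenitors grafted into mouse cortex. Some silence their fluorescent reporter on becoming neurons, even at a supposedly dependable insertion site. Electrodes aimed at fluorescence never sample them, so the graft possibly seems less mature than it is. Having a construct and expressing enough of it are separate things.

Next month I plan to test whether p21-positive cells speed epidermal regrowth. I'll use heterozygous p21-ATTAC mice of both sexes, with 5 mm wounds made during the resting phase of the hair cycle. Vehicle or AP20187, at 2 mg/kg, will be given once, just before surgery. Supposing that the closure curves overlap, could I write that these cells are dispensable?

That sentence would presume that every target expresses enough construct to respond. Those that don't would behave normally and flatten the difference. Where the graft has neurons too dim to see, I could have cells with too little suicide protein to die. Mine would also keep repairing the wound, so finding them afterwards wouldn't rescue the experiment. Without verified depletion, overlapping curves would be inconclusive.

The particular risk in this line is zygosity. A lone 2 mg/kg injection can hold back closure in homozygotes and not in heterozygotes, with low expression the probable reason. Since other groups' findings conflict, I'll breed homozygotes and run the two genotypes side by side.

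My timing should stay, because p21 is made from a ready store of mRNA within as little as 90 minutes, and the cells appear most important at the start. I'll count p21-stained cells in each skin layer at 24 hours, and compare wound area and epidermal tongue length on days 1–3.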